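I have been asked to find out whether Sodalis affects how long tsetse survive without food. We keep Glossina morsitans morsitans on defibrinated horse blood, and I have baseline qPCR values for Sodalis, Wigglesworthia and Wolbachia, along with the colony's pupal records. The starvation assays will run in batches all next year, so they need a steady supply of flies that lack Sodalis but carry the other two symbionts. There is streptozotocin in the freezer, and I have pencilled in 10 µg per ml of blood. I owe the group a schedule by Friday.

A year of assays requires a line that breeds, so my pencilled dose has to go. At 2.5–20 µg/ml, streptozotocin atrophies the ovaries and ends larval deposition after the first gonotrophic cycle. I would get at most one larva per female, ever. My qPCR would give no warning, because Wigglesworthia stays at normal density. The drug seems to harm the fly directly.

Continuous feeding at 0.5 µg/ml preserves fecundity and still gives Sodalis-free offspring, so I will proceed as follows.

1. I will put 0.5 µg/ml in every meal from emergence, feeding about every 48 hours, and keep untreated cages alongside. Injection is unnecessary.
2. I will mate females at three to four days old and keep dosing while they reproduce.
3. For each cycle, I will divide larvae deposited by surviving females and compare with controls. I need at least two cycles, since a female can deliver once and then become sterile. If deposition stops, I will dissect ovaries and measure Wigglesworthia. Atrophy with normal density would point to toxicity.
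4. I will save every pupa, sorted by cycle, until screening identifies the founders.
5. I will test offspring for Sodalis by exochitinase qPCR and microaerophilic culture, with untreated flies as positive controls. For Wigglesworthia and Wolbachia, I will divide symbiont genome copies by host genome copies and compare with age-matched controls.
6. I will intercross cleared cohorts on plain blood, confirm clearance in their progeny and recheck every two weeks.

The starvation assays will use these later, undosed generations, so that drug toxicity is not mistaken for an effect of losing Sodalis. The dose guidance rests on one colony, although its species and diet match ours. Friday's schedule will therefore be provisional until I have our own second-cycle counts and offspring screens.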